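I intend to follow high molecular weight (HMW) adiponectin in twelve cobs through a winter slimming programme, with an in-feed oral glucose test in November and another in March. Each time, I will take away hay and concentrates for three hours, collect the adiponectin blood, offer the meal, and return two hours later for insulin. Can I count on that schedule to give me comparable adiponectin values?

I should keep drawing before the meal and compare only those resting values. That reliably avoids the test's rise, whatever its mechanism, because the blood is already in the tube. By two hours, the median across horses and ponies is roughly 20–50% higher. I couldn't rescue a missed draw with a fixed factor either, since responses differ and about a third don't rise. Good timing won't prove that slimming caused any change, but it makes the sampling comparable. I'll keep the schedule and rebook any missed draw at rest.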